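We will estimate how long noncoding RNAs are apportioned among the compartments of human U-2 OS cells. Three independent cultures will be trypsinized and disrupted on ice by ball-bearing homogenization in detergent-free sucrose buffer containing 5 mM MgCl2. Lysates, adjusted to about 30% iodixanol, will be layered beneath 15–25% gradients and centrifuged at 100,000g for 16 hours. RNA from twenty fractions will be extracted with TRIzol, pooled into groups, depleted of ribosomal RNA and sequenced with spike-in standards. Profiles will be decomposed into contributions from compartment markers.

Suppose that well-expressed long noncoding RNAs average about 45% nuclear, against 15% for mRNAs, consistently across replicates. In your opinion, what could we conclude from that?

With bottom loading, membranes float upward, while nuclei and free ribonucleoproteins both remain toward the dense end. The nuclear estimate therefore rests on how well that region is resolved after pooling, which your nuclear and cytosolic marker profiles will show.

Could cytosolic long noncoding RNAs, carrying fewer ribosomes, simply band like nuclear material? To create the whole gap, roughly a third of the otherwise non-nuclear pool would have to be misassigned while mRNAs were spared. The low mRNA value argues against general mixing of cytosol and nuclei. Some class-specific misassignment could shift the percentage, but it is an unlikely explanation for the entire difference, especially as inefficient splicing and export are established features of many long noncoding RNAs.

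Given distinct marker profiles, you could conclude that well-expressed long noncoding RNAs are substantially more nuclear than mRNAs in these cells, by roughly threefold, with about half their signal still assigned elsewhere. Report the percentages as marker-based estimates and show the per-transcript distribution, since the average may combine strongly nuclear and mostly cytoplasmic species.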